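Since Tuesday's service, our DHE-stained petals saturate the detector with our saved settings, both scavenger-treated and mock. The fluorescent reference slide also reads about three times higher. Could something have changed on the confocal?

Yes, almost certainly. A threefold rise on the reference slide points to the instrument rather than your staining.

Most likely the engineer realigned or replaced a laser or fibre, so the same percentage now delivers more light. Next, the detector may have been recalibrated or replaced. Your saved settings could also be loading differently, so compare the metadata of an old and a new image for gain, detector mode, pinhole, emission window, dwell time and accumulation.

Ask for the service report, and have the facility measure power at the objective for your DHE line. If it has tripled against their records, you have your answer. Without a meter, try the slide with another laser on the same detector. A rise with only one line implicates that laser, while a general rise suggests the detector or shared optics.

If power has increased, lower it until the slide matches its old reading, starting at a third of your usual setting. Lowering gain alone would leave the extra light photo-oxidising DHE. If power is unchanged, restore any altered settings, then reduce gain. Check that your brightest petal stays below saturation, and save a new preset.

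Saturated images can't be quantified, so repeat those with freshly stained petals. Normalise to same-session mocks rather than pooling raw intensities across the service, and image the slide every session.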